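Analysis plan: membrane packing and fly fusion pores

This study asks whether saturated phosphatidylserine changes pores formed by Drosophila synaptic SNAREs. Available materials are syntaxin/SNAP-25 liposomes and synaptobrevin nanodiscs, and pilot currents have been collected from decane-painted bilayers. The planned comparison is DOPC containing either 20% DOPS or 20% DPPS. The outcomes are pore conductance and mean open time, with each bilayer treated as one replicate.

Both groups will be built from lipids suspended in water, with decane applied only at resealing. Because DPPS is poorly soluble in decane, painted membranes could lack much of it, making a null result uninterpretable. Painted pilot data will be excluded to avoid confounding composition with preparation.

For each bilayer, 5 µL of 30 mM aqueous lipid and 1 µL of t-SNARE liposomes will be mixed and dried on the aperture of a horizontal cup for 60 minutes in a vacuum desiccator. The cup will be mounted promptly, filled with trans buffer, and pressed until buffer passes through the lipid plug. Once the cis chamber is filled, a brush carrying only decane will close the hole. Cis buffer will be exchanged before nanodiscs are added.

Inclusion requires thinning by capacitance and a quiet baseline. Neither establishes DPPS content, for which the evidence is indirect. Parallel bilayers with mammalian SNAREs and synaptotagmin-1 should therefore show calcium-stabilized pores in DOPS only. The fly proteins' tolerance of drying will be checked by pore formation in DOPS before outcomes are compared.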